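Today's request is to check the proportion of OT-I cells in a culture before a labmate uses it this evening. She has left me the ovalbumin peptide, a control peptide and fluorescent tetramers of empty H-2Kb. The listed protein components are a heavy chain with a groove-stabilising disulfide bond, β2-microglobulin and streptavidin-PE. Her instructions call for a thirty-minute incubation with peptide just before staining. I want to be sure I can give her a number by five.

I will add peptide for the stated thirty minutes and go straight on to staining. Empty tetramers call for overnight loading when peptide has to dislodge TAPBPR from H-2Dd, because that exchange is slow and leftover chaperone stays on through washing. This reagent contains no TAPBPR. A disulfide keeps its empty groove stable and ready for peptide, so there is nothing to displace and no chaperone band to follow on a gel. I will load the control peptide in parallel, use it to set my gate, and report the percentage this afternoon.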